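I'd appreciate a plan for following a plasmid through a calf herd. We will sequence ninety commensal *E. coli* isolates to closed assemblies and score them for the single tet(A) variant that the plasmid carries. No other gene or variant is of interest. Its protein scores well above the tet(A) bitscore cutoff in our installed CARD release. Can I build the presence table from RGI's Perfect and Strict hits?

Yes, you can. That output loses a real gene when the variant scores below its cutoff and is classed as Loose without being nudged to Strict. This happens to a full-length floR variant in *Flavobacterium psychrophilum*, which falls about 1% short in the online RGI of 2023–2024 despite roughly 99% protein identity. In such a case you would test a known carrier, inspect Loose hits by identity and coverage, and consult a second tool.

Your only target clears its cutoff comfortably in the very release you will use. An intact copy will therefore appear in the output you already read, and adding Loose hits would recover no further intact copies.

Run `rgi main` on all ninety assemblies with your usual settings, and keep the software and database versions fixed throughout. Pull out the tet(A) rows and compare their sequences with your variant, since the gene name alone does not distinguish alleles. Note which replicon carries each copy, as you are following a plasmid.

Then build the table from the Perfect and Strict hits, as you proposed.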